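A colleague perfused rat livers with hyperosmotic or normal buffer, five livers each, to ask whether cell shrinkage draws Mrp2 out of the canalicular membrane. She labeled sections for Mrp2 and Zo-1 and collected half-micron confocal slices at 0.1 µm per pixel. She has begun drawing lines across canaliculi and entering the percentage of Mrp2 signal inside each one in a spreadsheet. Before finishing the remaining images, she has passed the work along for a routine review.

Most people would start with this inside/total fraction, since retrieval ought to empty the canaliculus. However, it can miss a real shift. A half-micron slice may pass through Mrp2-rich microvilli in one canaliculus and bare lumen in the next, so a dark interior is ambiguous. Dividing central intensity by cytoplasmic intensity has the same weakness.

The essential revision is to read Mrp2 at the junction peaks and discard the center. A matched pair of Zo-1 peaks shows where membrane lies within the slice. Her existing images will serve.

1. Extract profiles 8 µm long and 0.3 µm wide at right angles to straight, unbranched canaliculi. Try some longer ones first to see where Mrp2 levels off.
2. Hide the Mrp2 channel during selection. Accept Zo-1 traces with flat tails, peaks 0.8–2.5 µm apart, heights within 15%, and a valley under 20% of the smaller peak. Adjust the spacing if her canalicular widths require it. An automated filter may pass only a few percent.
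3. Rank accepted traces with equal weight on symmetry and valley depth, and retain the top 20–30 per image.
4. Center a 0.5 µm window on each Zo-1 peak and sum the Mrp2 in both to obtain M. Sum the next 0.5 µm outward on both sides for N, and a 1 µm window deeper in each cell for F.
5. Compute **M/(N + F)**, average it for each liver, and compare the five values in each group. Internalization lowers the ratio, although single profiles will overlap widely.

She should confirm that the mean Zo-1 trace has two symmetric peaks, that control livers agree, and that a known retrieval stimulus reduces the score. The advantage of junction ratios rests on limited evidence, and the lumen explanation is untested, so she should also report whole-profile variance as a cross-check, particularly for hand-drawn lines.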